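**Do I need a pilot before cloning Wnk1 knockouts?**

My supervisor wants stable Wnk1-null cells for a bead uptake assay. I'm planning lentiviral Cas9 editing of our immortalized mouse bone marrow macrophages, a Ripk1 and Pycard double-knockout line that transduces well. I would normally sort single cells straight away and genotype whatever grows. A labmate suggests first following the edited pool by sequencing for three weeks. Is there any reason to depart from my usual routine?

You can skip the pilot. Wnk1 does cause trouble in immortalized mouse bone marrow macrophages whose NLRP3 inflammasome is intact, where the clones that grow out include no nulls. Removing NLRP3, ASC or caspase-1 removes that obstacle. Pycard encodes ASC, so your line is already a suitable parent. The Ripk1 deletion alone would not have been enough.

Following a pool alongside a neutral-locus control is useful when you move to a different macrophage line and have no suitable inflammasome-deficient parent. You are using the cell type, delivery method and deficiency for which ordinary cloning is known to work. The usual cost is the loss of NLRP3 inflammasome responses, and you don't need those to count engulfed beads.

Keep some of the double-knockout parent, transduced with a control guide, as the reference for your uptake measurements. Then sort single cells as you normally would, screen 18–36 clones on the expectation that around a fifth will be null, and keep those that pass both sequencing and immunoblotting.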